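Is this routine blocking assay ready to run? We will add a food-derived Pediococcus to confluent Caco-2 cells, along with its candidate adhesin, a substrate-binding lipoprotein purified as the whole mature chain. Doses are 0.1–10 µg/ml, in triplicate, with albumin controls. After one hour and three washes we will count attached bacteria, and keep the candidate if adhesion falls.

Your decision rule assumes that the added material can only subtract attachments. Yet an untrimmed protein borrowed from one partner may bind that partner as well as its target, and then it adds attachments too. The final count cannot separate the two effects.

If yours returns to the Pediococcus surface, it could anchor extra bacteria to the monolayer, and a true adhesin would fail your test. I can only suspect this in Pediococcus, but in its relative Lactobacillus a full-length adhesin can multiply adhesion by ten or more.

Before running the plate, use flow cytometry to test tagged protein on bacteria and on Caco-2 cells separately, each with an antibody-only tube. With host binding alone, you are ready. With binding to both, prepare the substrate-binding domain without the N-terminal region, and verify that it recognises the cells but no longer the bacteria. Make that your competitor at the planned doses, keep the whole protein and albumin beside it, and apply your rule to the fragment wells.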